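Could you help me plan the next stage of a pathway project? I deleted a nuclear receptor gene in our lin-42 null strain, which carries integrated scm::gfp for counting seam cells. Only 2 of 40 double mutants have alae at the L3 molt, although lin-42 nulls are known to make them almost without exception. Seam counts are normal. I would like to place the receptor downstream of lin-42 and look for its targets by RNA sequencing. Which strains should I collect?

Hold the sequencing until you know that the deletion suppresses anything. A lin-42 null carrying scm::gfp is expected to make almost no precocious alae even with your receptor intact. The near-complete penetrance you are using for comparison belongs to unmarked animals, and normal seam counts do not exclude this reporter effect.

1. Assemble four strains: the lin-42 single mutant and the double mutant, each with and without scm::gfp.
2. Hatch them onto ample food at low density, because starvation also suppresses the phenotype. Allow for roughly three quarters arresting young.
3. At the L3 molt, use DIC to classify alae as absent, partial or complete. About 20 animals per strain will expose a large effect.
4. Compare the two unmarked strains by Fisher's exact test, once for any alae and once for complete alae.

If the unmarked double mutant loses its alae, you have a genetic interaction worth pursuing, and should collect RNA from unmarked wild type, both single mutants and the double. If alae disappear only with the reporter, whatever the receptor genotype, your present result gives no support for that pathway.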